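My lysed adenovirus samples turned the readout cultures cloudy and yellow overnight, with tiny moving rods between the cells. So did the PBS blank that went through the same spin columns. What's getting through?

Almost certainly bacteria. Motile rods and acidic, cloudy medium overnight are typical, and the PBS blank points to something shared. My first suspect is the columns, which often aren't sterile, followed by the PBS or equilibration buffer, collection tubes and culture medium.

To find the source, incubate antibiotic-free medium alone, with PBS that hasn't touched a column, with any equilibration buffer, and with fresh sterile PBS passed through a column. Expect an answer in one or two days.

Discard the affected cultures as adenovirus waste, clean the incubator and replace opened buffers. For the repeat, use sterile columns or sanitise them with 70% ethanol if the resin tolerates it, then wash thoroughly with sterile PBS. Load in the cabinet and collect into sterile tubes. If contamination persists, pass eluates through a low-binding 0.22 µm filter. Take a low-titre virus control through the same steps, since losing virus could mimic inactivation.

This run can't tell you whether lysis worked, so keep treating the lysates as infectious.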